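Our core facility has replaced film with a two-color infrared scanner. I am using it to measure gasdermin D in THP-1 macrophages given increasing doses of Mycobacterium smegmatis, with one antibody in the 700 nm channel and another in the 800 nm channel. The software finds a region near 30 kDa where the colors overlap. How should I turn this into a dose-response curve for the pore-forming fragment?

Add an identity standard before exporting intensities. Overlapping colors support a gasdermin D origin, but this infection can generate two closely spaced fragments that appear in both channels, and only one matches the pore-forming product.

On each gel, include THP-1 lysate from LPS-primed, nigericin-treated cells. Extend electrophoresis until a 1–2 kDa gap is visible, and scan below saturation. Redraw the software's region around just the band that travels with the standard, then plot its actin-normalized intensity against dose. Don't automatically select the upper band, as support for that assignment remains slight.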